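Dear student,

Someone tracking cell clones by sequencing would naturally assume that stricter matching gives truer counts. Yet a dominant clone can disappear under a strict identity cutoff. Its reads share one stretch of DNA and fail together, possibly because that stretch differs from the reference genome.

People studying mobile DNA meet something similar. These elements sometimes carry neighbouring sequence to a new site, and analysts often demand that it be long and match one location. Real segments that are tiny or repeated go uncounted. Both rules describe the typical case and erase a whole class of others.

Now consider your plan.

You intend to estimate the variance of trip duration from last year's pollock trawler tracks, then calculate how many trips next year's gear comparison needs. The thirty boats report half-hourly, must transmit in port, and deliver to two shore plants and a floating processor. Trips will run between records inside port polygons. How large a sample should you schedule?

Your polygon is the cutoff, and calls without a transmission are the rejected reads or segments. Losing one also fuses its neighbouring trips, sometimes more than doubling a duration. Those outliers would probably inflate your variance and make you book too many trips.

Postpone that calculation. Despite the mandate, roughly one trip in eight can lack an in-port record at one end, and flagging them supplies no durations. Unlike a sequence cutoff, your rule has no rejected record to readmit, so you must reconstruct the call. Give each delivery point its own zone and thresholds. Split where a boat disappears inbound and returns outbound after a gap longer than the round trip requires. Corroborate with landing receipts, time both ends by travel to the dock, and estimate the variance from those durations.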